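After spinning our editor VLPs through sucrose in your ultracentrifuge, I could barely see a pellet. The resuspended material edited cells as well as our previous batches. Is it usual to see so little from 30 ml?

Yes, that's entirely usual. The VLPs from 30 ml amount to very little material, and a clean pellet is often just a faint, translucent film or not visible at all. The sucrose holds back much of the protein and other material that would make it look bigger. Since yours edits as well as previous batches, there is no reason to change the prep.

To make recovery easier, mark where the pellet should land before spinning. That is the bottom centre in a swinging-bucket rotor, or low on the outer wall in a fixed-angle one. Remove the supernatant promptly, drain the tube briefly and add your usual volume of cold buffer over that spot, whether or not you see anything. Leave it on ice for 30 to 60 minutes, then pipette gently without making foam.

Keep judging batches by editing per microlitre, and go ahead with this one.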